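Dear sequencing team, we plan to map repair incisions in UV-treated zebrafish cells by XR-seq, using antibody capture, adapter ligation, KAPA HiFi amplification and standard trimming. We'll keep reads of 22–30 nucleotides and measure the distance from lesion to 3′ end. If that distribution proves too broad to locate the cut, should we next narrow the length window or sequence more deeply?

Dear colleague,

Both options assume that library preparation only copies what the cells made. Reactive steps can add forms of their own, making a sample look more varied than it is. In electrospray mass spectrometry, a small amine can pick up solvent and appear at a second mass, and tuning for more total signal can favour that form.

Your corresponding step is PCR. KAPA HiFi can amplify fragments that never received a 3′ adapter, probably because the primer settles on insert bases resembling the adapter's beginning. Once those are trimmed, the cut seems closer to the lesion and acquires a spurious downstream motif. In zebrafish this is a suspicion, but depth wouldn't cure it, and affected lengths can overlap genuine ones.

Instead, extend each alignment three bases past its 3′ end. At each read length, divide the frequency of matches to the adapter's first three bases by the product of their background frequencies. If you find enrichment, greatest in short reads, remove matching reads throughout the length range, exclude matching background sites, and replot your distances.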